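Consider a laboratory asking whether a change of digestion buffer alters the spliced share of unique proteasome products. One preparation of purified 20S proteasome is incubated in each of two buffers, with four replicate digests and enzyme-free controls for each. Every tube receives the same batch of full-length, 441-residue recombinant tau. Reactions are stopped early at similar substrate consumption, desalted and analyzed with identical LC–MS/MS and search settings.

An overall spliced share can mislead when the substrates are short synthetic peptides, especially if their lengths differ. Products retaining an original end are spliced much more often than internal products, and short substrates give them disproportionate weight. Chemical synthesis also leaves deletion impurities whose digestion products can resemble splices. Such experiments call for separate terminal and internal analyses and a search for faulty precursors.

Here, every tube contains the same long recombinant protein. Its ends are a small part of the sequence, its length is constant between conditions, and it has not passed through chemical peptide synthesis. The ordinary comparison is appropriate.

Remove products found in the enzyme-free controls. For each digest, divide the number of unique spliced products by the number of all unique products, applying the same identification criteria throughout. Report the difference between the buffer means, with a confidence interval based on the replicate digests. The result describes how the buffer affects the spliced share of distinct sequences from tau. It does not measure the molar amount of spliced material.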